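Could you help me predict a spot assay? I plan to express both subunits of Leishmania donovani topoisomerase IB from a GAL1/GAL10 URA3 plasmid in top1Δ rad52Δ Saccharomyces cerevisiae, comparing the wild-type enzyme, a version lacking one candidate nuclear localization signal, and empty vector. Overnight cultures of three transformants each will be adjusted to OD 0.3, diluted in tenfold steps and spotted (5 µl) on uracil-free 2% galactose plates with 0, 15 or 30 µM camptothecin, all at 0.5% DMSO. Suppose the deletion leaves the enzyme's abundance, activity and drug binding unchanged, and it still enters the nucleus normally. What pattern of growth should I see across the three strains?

Camptothecin kills by trapping topoisomerase IB on DNA, where replication converts the trapped complexes into double-strand breaks. Your host repairs these poorly without Rad52 and has no Top1 of its own, so sensitivity should follow the amount of active Leishmania enzyme in the nucleus. Under your assumptions, that is the same for both constructs.

One concern is that strong galactose-driven expression could itself burden a rad52Δ strain. It would have to nearly abolish growth to hide the drug response, and somewhat smaller colonies are more likely. Your DMSO-only plate will reveal any such cost. Yeast also pumps out camptothecin, but 15 to 30 µM is generally ample when a sensitive topoisomerase is overexpressed in a repair-deficient host.

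I would therefore expect all three strains to grow across the dilution series without drug, with the two expressing strains perhaps slightly behind. The empty-vector strain should grow about equally well at 0, 15 and 30 µM. The wild-type and deletion strains should both be strongly inhibited and look alike, probably growing only in the densest spots, if at all. Inhibition at 30 µM should be at least as strong as at 15 µM, although the doses may be indistinguishable if the lower one already kills nearly everything. That pattern would fit the candidate signal being dispensable for nuclear function in yeast.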